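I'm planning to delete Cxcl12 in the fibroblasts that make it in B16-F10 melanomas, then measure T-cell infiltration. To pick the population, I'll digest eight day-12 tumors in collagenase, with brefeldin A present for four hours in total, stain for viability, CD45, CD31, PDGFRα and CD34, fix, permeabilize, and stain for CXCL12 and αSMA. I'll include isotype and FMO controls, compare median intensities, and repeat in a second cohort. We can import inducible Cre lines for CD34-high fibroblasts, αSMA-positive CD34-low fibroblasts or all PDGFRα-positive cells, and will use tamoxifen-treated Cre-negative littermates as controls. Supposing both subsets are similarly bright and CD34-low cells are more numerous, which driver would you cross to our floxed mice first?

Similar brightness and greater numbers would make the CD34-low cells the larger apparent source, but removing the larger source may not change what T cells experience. Before weighing one source against another, though, does a bright cell have to be a source at all? CXCL12 is secreted and binds receptors and heparan sulfate, so a fibroblast can carry protein its neighbors made. Staining after permeabilization adds that surface pool to the internal one, and brefeldin A does not remove it. Isotype and FMO controls would look fine, because the antibody is recognizing real CXCL12, and a second cohort would repeat the ambiguity. I can't tell how much is captured or by which subset, but the numerous CD34-low cells could be bright while making little.

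I would hold off importing a driver. Split each digest, stain one aliquot intact and cold and the other after permeabilization, and compare subsets on background-corrected total minus surface signal. That estimate is rough and can include endocytosed protein, so also sort both subsets for Cxcl12 qPCR. Cross the driver for the subset where internal protein and transcript agree, taking PDGFRα if both contribute substantially.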